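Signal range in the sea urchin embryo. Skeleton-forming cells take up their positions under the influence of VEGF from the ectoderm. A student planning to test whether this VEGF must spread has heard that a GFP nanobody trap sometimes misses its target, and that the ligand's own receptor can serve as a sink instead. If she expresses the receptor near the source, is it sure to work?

No. A receptor sink avoids dependence on tag recognition, but its demonstrated success with EGL-17 in C. elegans does not settle its performance in an urchin.

The warning she has heard is sound. In worm muscle, Morphotrap fails to visibly capture YPET-tagged EGL-17, and sex myoblasts migrate normally although they require dispersal. The receptor does collect that ligand, but depletion is partial and only about half the cells are misplaced. Even those that arrive correctly contain less ligand.

She should therefore image tagged VEGF on the expressing tissue, with and without the sink, and measure it in skeleton-forming cells matched for stage and position. Accumulation together with depletion is the sign of a working sink, and allows her to relate cell position to reduced exposure.

If VEGF fails to accumulate, or the cells stay in place after only partial depletion, her next experiment should be to tether endogenous VEGF with a transmembrane domain, testing its activity against free VEGF by expressing each in cells that touch the targets.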